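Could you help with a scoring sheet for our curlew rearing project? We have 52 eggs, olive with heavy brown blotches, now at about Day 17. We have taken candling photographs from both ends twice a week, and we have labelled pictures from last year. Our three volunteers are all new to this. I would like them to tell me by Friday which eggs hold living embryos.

Build the sheet around the rim of the air cell, which loses definition when the contents decay. Blotched shells can conceal vessels and blood rings, so a standard poultry sheet risks condemning healthy curlews.

1. Choose age-matched references from last year, and confirm that eggs which hatched had a crisp rim by Day 17. Blur before the rim normally sharpens is inconclusive.

2. Ask volunteers to locate the bright space in each blunt-end picture. A sharp, smooth rim scores alive, a hazy rim scores not alive, and a bad picture scores unreadable. State in bold that absent vessels do not mean death.

3. For borderline eggs, consult the pointed end. A uniformly dark shadow with a definite edge favours life, but size alone is unreliable.

4. Test everyone blind on other labelled pictures, checking their agreement and their success with living and dead eggs separately. Support for this cue comes from one other species, so this check matters.

Treat Friday's list as provisional, and have an experienced colleague recandle every egg before it is removed.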